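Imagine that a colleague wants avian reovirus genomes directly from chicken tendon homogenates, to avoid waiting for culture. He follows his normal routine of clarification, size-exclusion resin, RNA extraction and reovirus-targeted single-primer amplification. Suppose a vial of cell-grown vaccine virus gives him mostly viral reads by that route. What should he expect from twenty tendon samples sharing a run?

Most people would first take the vaccine's viral fraction and divide up the run accordingly. That control shows that his reagents work, but it gives no dependable forecast for tendon.

Field isolates from lysed chicken cells can return only a few percent viral reads by this route, because host nucleic acid remains after the resin and outnumbers the virus despite amplification. Tendon has its own viral load and background, so he should regard poor coverage as a real risk of unknown size.

The first thing to try is host rRNA depletion ahead of reverse transcription. He should bind DNA probes to chicken ribosomal and mitochondrial RNA, digest with RNase H and then DNase I for 30 minutes each at 37 °C, and recover the RNA with 2.2X beads. The DNase and beads may matter too, so neither is optional. This can make over half the reads viral in cell lysates, but he cannot assume that for tissue.

He should pilot a few depleted tendon extracts and pool only as many as their yields support at 30× on every segment.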